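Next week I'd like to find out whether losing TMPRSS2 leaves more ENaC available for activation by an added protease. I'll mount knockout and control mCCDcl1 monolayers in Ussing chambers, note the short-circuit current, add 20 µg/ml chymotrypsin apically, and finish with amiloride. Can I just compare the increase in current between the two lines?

I would be wary if I were patching microdissected mouse distal tubules with trypsin. Responses there usually peak within minutes and fade, and currents in the late connecting tubule and initial collecting duct rise unprompted. That calls for an early reading with a mock correction.

But these are mCCDcl1 monolayers with chymotrypsin, where a simple before-and-after difference works for telling knockout from control. I'll subtract each filter's starting current from its current after chymotrypsin, before adding amiloride, and compare those differences between the lines.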